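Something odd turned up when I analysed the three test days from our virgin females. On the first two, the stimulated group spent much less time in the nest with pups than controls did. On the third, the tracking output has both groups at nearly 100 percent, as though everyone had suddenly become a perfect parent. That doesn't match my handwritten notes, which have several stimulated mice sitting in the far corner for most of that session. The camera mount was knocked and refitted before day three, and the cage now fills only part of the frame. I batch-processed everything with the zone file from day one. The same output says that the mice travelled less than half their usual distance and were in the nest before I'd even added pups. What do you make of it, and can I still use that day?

The day-one zones almost certainly no longer fit the video, and you can very likely keep day three. The cage now looks smaller, so it probably sits mostly inside the old nest zone, making every position count as nest. The old pixel calibration would also explain the short distances.

1. Overlay the old zones on a day-three frame to confirm this. Play some tracked video too, because if the marker sticks to the nest or something outside the cage, detection also needs fixing.
2. Redraw the arena and nest for each day-three video, using the same rules as before, and recalibrate against the measured cage floor. Correct perspective from its four corners if the camera is tilted.
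3. Update the background image and animal size limits, then retrack, since the mice now cover fewer pixels.
4. Have someone blind to group hand score a few videos from each group, including one from an earlier day. The corner sitters in your notes should now appear outside the nest.

If tracking remains poor, or you only need nest time, hand score all three days the same way. Exclude a session only if the nest or mouse cannot be seen. Treat distance comparisons across days cautiously because the resolution changed, and save a zone overlay before each future batch.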